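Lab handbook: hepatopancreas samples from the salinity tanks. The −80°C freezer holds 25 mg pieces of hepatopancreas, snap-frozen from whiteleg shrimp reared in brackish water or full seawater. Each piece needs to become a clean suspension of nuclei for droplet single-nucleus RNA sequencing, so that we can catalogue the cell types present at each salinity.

A routine Tween-20 preparation can yield so few intact nuclei that it looks under-lysed. In fact, thawing has already freed them, and the detergent destroys them. RNase and protease inhibitors should not be expected to help.

1. Prepare buffer **without detergent**: approximately 75 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA.
2. Move tissue from dry ice into 1 mL on ice, so nuclei emerge into buffer.
3. Mince for one minute, then pipette for 30 seconds each with a P1000 and a P200. Skip any incubation, because release needs none.
4. Strain through 40 µm and then 20 µm, since debris blocks chips.
5. Rinse through with 1 mL of buffer to recover stragglers. Add 3 mL of wash (the same salts with 40 U/mL RNase inhibitor).
6. Pellet at 500 g for five minutes at 4°C and resuspend in 500 µL of wash.

The supporting evidence is qualitative, so stain a practice preparation first and look for smooth, free nuclei.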